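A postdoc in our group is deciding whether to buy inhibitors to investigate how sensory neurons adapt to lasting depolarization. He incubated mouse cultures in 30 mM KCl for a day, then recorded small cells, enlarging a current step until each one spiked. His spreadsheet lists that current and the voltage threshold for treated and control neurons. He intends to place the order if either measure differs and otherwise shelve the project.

Comparing first-spike thresholds is standard, but it could end this project for the wrong reason. Both measures can stay put while a neuron loses much of its ability to fire repeatedly or to gradual input. The probable explanation is that a step recruits the remaining sodium channels before they can inactivate.

Before deciding, he needs new recordings, made at −60 mV less than an hour after KCl removal. Every cell should receive ramps lasting 1 s, growing by 10 pA per sweep to reliable firing or a 1 nA cap. It should then receive 1 s steps to establish rheobase, followed by double, triple and quadruple that amplitude, with spikes counted.

The purchase should rest on whether ramp rheobase climbs and fewer cells answer ramps. Neurons silent on ramps yet spiking on steps may be the most affected, so he must retain them as censored at the cap. If a difference appears, he should test recovery after a day in normal medium against equally old controls, then use the same assay for the inhibitors.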